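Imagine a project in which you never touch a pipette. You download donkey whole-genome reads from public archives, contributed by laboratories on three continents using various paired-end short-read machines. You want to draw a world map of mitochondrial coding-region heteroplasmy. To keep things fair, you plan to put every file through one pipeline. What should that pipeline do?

It should use the same settings for everyone, but choose the reference by lineage. Donkeys fall into two deep mitochondrial clades. Take reads from either one, align them to the other clade's reference, and you get far more mixed sites than on their own. With a single reference, your world map partly shows where the other clade lives. High depth, strict mapping quality and a fifteen percent threshold all leave that false pattern standing.

So you make two passes. In the first, map to the standard sequence, NC_001788, which is Clade B. Throw out duplicates and quality-failed reads, and keep properly paired primary alignments with mapping quality above thirty. Build consensuses at minimum base quality twenty and depth five, and let a coding-region tree tell you each animal's clade. The country on the label won't tell you that.

In the second pass, remap the Clade A animals to MK982180, settings unchanged. The apparent clade difference largely disappears. Now count sites where the minor base reaches fifteen percent, each donkey on its own clade's reference, and put those numbers on your map.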